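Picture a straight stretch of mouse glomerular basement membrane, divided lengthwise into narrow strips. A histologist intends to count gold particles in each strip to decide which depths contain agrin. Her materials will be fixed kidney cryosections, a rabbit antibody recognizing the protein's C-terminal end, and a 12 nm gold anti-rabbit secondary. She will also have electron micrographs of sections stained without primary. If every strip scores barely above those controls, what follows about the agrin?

A particle marks agrin only when a primary binds and is then detected. For a strip containing A sites, the expected count is N = pA + B, where p is the number of particles obtained per site and B is background. The control estimates B, leaving the product pA. A small remainder cannot distinguish little protein from poor detection.

Fluorescence separates those possibilities. In mouse kidney cryosections it detects agrin readily, while this primary with a 12 nm gold secondary gives very few particles. Thus p is what needs raising.

She should follow the primary with unconjugated goat anti-rabbit IgG, starting at her fluorescent secondary's concentration for two to three hours, then 12 nm anti-goat gold at 1:15 for two hours. She should wash between reagents and block with IgG-free albumin, without goat serum. This bridge reveals two agrin layers.

"Does anyone know why detection is so poor?" a student asks.

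The cause is unsettled. Dense matrix might hinder gold conjugates, or the anti-rabbit conjugate might be weaker. Bridging works here regardless, so she should count bridged sections.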